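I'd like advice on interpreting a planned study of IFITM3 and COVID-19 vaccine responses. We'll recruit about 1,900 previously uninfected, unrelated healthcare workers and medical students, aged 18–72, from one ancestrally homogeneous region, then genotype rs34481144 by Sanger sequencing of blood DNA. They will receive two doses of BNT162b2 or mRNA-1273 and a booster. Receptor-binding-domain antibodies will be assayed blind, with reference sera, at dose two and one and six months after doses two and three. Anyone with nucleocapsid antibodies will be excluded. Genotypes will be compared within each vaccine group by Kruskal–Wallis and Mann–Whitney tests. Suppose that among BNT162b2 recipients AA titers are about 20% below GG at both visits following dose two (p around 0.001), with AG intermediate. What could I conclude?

My first question is whether the genotype groups could differ in age, sex or body mass index, since the tests are unadjusted. Alleles are assigned at conception, and these are unrelated people of similar ancestry, so I would expect only chance imbalances. If titers fall by roughly 10–20% per decade, AA carriers would need to be a decade or more older to explain the gap. With groups in the hundreds, chance age differences should be around a year or two. Sex and body mass imbalances should be similarly minor, and the p value already allows for chance allocation. An adjusted regression on log titers should barely move the estimate.

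I also wonder about attribution, because rs34481144 is inherited with neighbouring variants. Its position in the IFITM3 regulatory region makes it a plausible cause, but this design cannot separate it from linked alleles.

I would conclude that the A allele is associated with modestly lower binding antibody levels after two BNT162b2 doses in this population, with the intermediate AG titers supporting an allele-dose effect. A similar gap at one and six months suggests a lower initial response with similar waning. This does not establish reduced protection or a mechanism, and the booster and mRNA-1273 results need their own comparisons.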